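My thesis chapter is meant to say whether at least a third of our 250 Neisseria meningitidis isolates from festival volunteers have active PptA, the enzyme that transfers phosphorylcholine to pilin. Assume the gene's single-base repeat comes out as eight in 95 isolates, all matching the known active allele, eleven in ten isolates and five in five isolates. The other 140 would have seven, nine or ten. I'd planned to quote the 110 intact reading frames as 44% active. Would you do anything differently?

Yes, I would quote 38% to 40%. In N. meningitidis, an eleven-base repeat leaves the gene in frame, but PptA then adds no detectable phosphorylcholine to pilin. Your 44% counts ten such isolates as active.

Score the 95 eight-base isolates ON. Score the ten eleven-base isolates OFF, together with the 140 frameshifted ones. List the five-base isolates as in frame but unresolved, since it remains an open question whether that shorter form works.

For the lower bound, divide the ON count by the total, giving 95/250, or 38%. For the upper bound, add the unresolved isolates, giving 100/250, or 40%.

If your claim depended on those five isolates, you would blot their denatured protein for phosphorylcholine beside active and frameshifted controls, confirming both the presence of pilin and the repeat length in the cultures used. Here, even the lower bound exceeds a third, so their status cannot change your answer. Give the range and write that more than a third of the collection is predicted to have active PptA.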